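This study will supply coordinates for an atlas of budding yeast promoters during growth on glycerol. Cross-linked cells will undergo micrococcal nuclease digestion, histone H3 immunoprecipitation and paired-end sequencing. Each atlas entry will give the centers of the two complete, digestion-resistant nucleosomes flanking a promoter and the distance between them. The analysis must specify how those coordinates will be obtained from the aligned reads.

Most analysts would begin by keeping 140–200 bp fragments and calling peaks from their midpoints, and that is correct here. It would fall short if the atlas declared the intervening DNA histone-free, because many promoter gaps in cross-linked yeast yield histone-bound fragments under 140 bp after light digestion. That claim would require inspecting the short class separately.

The entries describe only complete, resistant nucleosomes, whose centers are the same whatever lies between them. We will therefore use the conventional window, take the nearest peak on each side, and subtract the coordinates.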